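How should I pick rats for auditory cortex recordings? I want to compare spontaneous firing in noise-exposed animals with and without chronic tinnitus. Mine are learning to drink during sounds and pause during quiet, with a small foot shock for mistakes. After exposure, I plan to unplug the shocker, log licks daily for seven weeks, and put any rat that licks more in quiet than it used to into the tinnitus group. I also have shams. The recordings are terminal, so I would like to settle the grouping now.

**Best answer:** Leave the shocker connected. Once mistakes cost nothing, suppression weakens and even shams overshoot their baseline. Your tinnitus group would take in unaffected rats, diluting any firing difference. Mild, occasional punishment holds controls steady while still allowing tinnitus-like licking to appear.

1. Run about 200 sound trials across five frequency bands, shuffled with about 50 quiet trials, all eight seconds long. Reward every third lick in sound and none in quiet.
2. Find the weakest one-second shock that takes each rat off the spout, usually 0.25–0.75 mA. Keep the first two seconds of quiet shock-free.
3. By the end of training, punish no more than half of quiet licks, stopping at two shocks per preceding band and ten per session.
4. Score licks per quiet trial separately by preceding band. Drop lick-free stretches that start on a sound trial, since an idle rat looks perfectly suppressed.
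5. Take the upper limit of four stable baseline sessions as your cutoff. Expect about one lick per trial.
6. **Carry exactly the same schedule and current through all seven weeks, in exposed rats and shams alike.** This step matters most.
7. Assign a rat to the positive group if one or more bands stay consistently above the cutoff in weeks five to seven. Compare these with exposed rats that stay within it. Don't sort earlier, because nearly all start out positive and some remit and relapse.

Before recording, verify that shams stayed within the cutoff, licking in sound held steady, and your two exposed groups have similar hearing thresholds. Test negatives three hours after salicylate (350 mg/kg intraperitoneally), with a saline control. Quiet licking should rise and then recover within five days. Give positives the same injections so that drug history does not confound firing rates.

Label the groups by "tinnitus-like behavior," because the percept has not been independently verified and some apparent recoveries could be relearning.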